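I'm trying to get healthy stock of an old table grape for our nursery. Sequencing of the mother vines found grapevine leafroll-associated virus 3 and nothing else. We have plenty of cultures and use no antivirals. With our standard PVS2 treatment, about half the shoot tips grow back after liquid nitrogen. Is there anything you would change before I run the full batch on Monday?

Keep your standard exposure and go ahead on Monday. Stretching PVS2 treatment until only a few percent of frozen tips regrow is a sacrifice reserved for viruses like Potato virus S, which probably persist in cells that survive normal freezing. Your vines carry only a phloem-limited virus. The surviving meristem cells lie beyond the phloem, so the usual procedure can remove the infected tissue, and harsher treatment would simply cost you vines. Check each recovered plant by RT-qPCR, and recheck the negatives after greenhouse growth before taking cuttings.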